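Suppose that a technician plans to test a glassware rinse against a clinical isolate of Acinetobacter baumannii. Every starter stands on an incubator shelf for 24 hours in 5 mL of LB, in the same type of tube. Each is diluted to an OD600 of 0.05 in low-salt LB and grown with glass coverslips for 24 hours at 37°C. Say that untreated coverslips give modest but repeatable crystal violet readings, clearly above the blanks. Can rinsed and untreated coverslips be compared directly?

They can. A. baumannii leaves much less biofilm on glass at 24 hours when its starter has been shaken, even after dilution to a matched density. That matters when shaken starters give a weak control, or when the groups being compared come from different kinds of starter. Here, every starter stands still under identical conditions, so neither problem arises. Some clinical isolates simply form modest biofilm, even from static starters. Keep the procedure as planned, subtract the blank from each reading, and report the rinsed coverslips as a percentage of the untreated ones.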